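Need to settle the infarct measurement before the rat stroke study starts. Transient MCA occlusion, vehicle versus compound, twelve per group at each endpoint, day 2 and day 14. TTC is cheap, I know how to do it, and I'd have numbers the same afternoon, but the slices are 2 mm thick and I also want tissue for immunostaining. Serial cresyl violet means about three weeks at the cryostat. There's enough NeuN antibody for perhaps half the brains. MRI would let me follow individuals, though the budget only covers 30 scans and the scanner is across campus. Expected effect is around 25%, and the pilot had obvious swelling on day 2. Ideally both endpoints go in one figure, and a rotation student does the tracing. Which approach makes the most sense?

I'd use serial cresyl violet at both endpoints. TTC is unreliable by day 14, when infiltrating macrophages and glia blur the boundary, and neither your NeuN nor your 30 scans will cover 48 rats.

Perfuse with 4% PFA, sink in 30% sucrose, and cut at 40 µm. Stain one section per millimeter from a random start, giving about 12 per brain, and bank the rest in cryoprotectant at -20°C for immunostaining. A freezing sliding microtome may save time. Day 14 infarcts are fragile, so mount those directly if they crumble.

Measure indirectly, subtracting surviving ipsilateral tissue from the contralateral hemisphere, and express the volume as a percentage of contralateral. This reduces the day 2 swelling bias. Both endpoints can share a figure, but compare treatments within each day, since day 14 includes atrophy. Give the student coded images and check agreement with your own tracing on five brains first.

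Save NeuN for checking ambiguous borders. MRI is worthwhile only if following a subset matters in itself.

Before starting, check your pilot's variability. Twelve per group gives 80% power for a 25% effect only if the SD is about 21% of the mean or less. At 30%, you need about 24, so consider concentrating animals on one primary endpoint.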